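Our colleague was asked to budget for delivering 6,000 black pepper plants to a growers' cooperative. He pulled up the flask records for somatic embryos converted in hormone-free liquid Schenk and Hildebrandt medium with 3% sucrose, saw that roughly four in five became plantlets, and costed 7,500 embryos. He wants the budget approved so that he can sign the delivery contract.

This budget could leave the order half filled. Pepper converted in sucrose develops weak taproots, so expect about half to die in hardening, even with a charcoal rooting passage. Replace all the conversion sucrose with 30 g/L glucose, which gives thick roots and near-complete survival after direct potting. Because the evidence comes from controlled rooms, first follow at least three flasks per sugar through hardening in our own nursery. Then budget for 6,000 ÷ (conversion fraction × survival fraction) embryos, using the measured values, before he signs.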